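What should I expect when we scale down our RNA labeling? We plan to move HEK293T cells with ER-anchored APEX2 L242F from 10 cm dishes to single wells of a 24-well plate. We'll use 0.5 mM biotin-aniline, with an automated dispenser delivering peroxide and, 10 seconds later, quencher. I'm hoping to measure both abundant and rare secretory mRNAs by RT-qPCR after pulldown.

Timing so brief a pulse would ordinarily be the worry, but the dispenser takes care of it. The weak point is that you are cutting the sample while retaining a dose that was never chosen for your analyte. Surplus material can hide an inefficient reaction for years, and the inefficiency only shows when the surplus goes.

In your case, the dose descends from protein labeling, and each well has about a thirtieth of the area of a dish. Expect Ct values roughly five cycles later if you assay the same fraction of each sample. Abundant mRNAs may still be measurable, while rare ones may become erratic or vanish, making them seem absent from the ER.

You can win back some of that signal, because 0.5 mM limits RNA yield. Biotin-aniline at 5 mM recovers significantly more, with no apparent blurring of location and almost no effect on viability before peroxide is added. I can't promise that it will offset the whole reduction. Stay with this probe even if biotin-phenol looks stronger on a protein blot, since 5 mM biotin-phenol markedly increases off-target RNA.

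Give the wells 5 mM biotin-aniline for 30 minutes at 37°C, then 1 mM peroxide for your 10 seconds. Quench three times with 10 mM ascorbate, 10 mM azide and 5 mM Trolox, and extract at once.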